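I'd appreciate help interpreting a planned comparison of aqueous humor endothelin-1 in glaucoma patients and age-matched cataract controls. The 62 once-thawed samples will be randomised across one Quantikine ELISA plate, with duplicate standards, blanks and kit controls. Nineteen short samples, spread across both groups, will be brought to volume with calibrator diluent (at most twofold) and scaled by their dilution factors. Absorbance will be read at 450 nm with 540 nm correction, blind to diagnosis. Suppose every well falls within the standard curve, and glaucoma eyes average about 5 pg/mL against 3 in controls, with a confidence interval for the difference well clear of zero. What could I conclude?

Let's follow what touches the peptide. Tubes and tips can adsorb a little, and thawing can cost a little more, but both groups get the same treatment. The 540 nm correction removes optical imperfections in the plate, and randomisation spreads out timing and edge effects.

The diluent deserves a closer look. Besides adding volume, it dilutes interfering substances and makes aqueous humor more like the standards, so scaled readings could run high or low. How much would that matter? We have 19 of 62 samples diluted, so a rough 20% error in those moves the overall mean by about 6%, against a difference of about 67%. Because they occur in both groups, much of that error cancels. Even if every diluted sample were a glaucoma sample, we would need a far larger error to create the gap. All wells are also within the curve, so we aren't multiplying extrapolated values.

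We can conclude that immunoreactive endothelin-1 is higher in these glaucoma eyes than in cataract controls, by about 2 pg/mL or 1.7-fold. Repeating the comparison on the 43 undiluted samples is a free supporting check. This is an association, and it doesn't tell us whether the rise precedes glaucoma or follows the disease or its treatment.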